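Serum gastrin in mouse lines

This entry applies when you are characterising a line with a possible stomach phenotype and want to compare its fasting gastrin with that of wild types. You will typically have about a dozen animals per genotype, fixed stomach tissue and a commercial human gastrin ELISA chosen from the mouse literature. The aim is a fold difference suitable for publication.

1. Secure sera from four known hypergastrinaemic mice and four matched normals. This matters most, because published human kits can miss real elevations. The evidence covers only one kit, so test yours.

2. Match ages and fasting, process blood cold and freeze spare aliquots at −80 °C. This limits unrelated variation and permits retesting.

3. Run the control sera alongside spikes and dilutions. Technical checks alone are insufficient, because human spikes do not test mouse recognition and cross-reactants can dilute linearly.

4. Dilute high serum into the normal range, since detecting an enormous rise does not guarantee detecting a doubling.

5. Assess controls first, using exp(mean ln high − mean ln normal) and a log-scale Welch interval. If separation falls far short of expectation, switch to a mouse-validated radioimmunoassay, because this run cannot exclude an effect.

6. If the controls pass, compare genotypes by the same formula, as a null is now interpretable.

7. Count parietal cells per gland at matched sites. Reduced acid capacity should raise gastrin, so normal readings despite cell loss warrant another assay.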